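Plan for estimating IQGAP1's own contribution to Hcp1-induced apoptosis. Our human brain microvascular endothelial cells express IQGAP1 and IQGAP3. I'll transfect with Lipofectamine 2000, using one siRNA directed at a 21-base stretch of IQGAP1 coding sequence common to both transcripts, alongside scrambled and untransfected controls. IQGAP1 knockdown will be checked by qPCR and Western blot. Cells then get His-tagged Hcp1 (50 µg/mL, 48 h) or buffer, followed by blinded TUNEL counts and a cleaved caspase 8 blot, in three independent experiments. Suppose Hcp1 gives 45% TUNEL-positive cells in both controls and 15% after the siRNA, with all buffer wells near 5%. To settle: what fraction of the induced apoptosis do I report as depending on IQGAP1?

Let's start with the arithmetic. Hcp1 adds 40 percentage points in controls and 10 after siRNA, so the treatment removes 75% of induced apoptosis.

Now we ask what else each reagent does. Lipofectamine can stress endothelial cells, but scrambled and untransfected wells agree and all buffer wells stay near 5%, so that contributes little. The siRNA could repress unrelated genes through partial seed matches, although a chance hit would have to be quite influential to give this much protection.

The much stronger concern is its full match. We chose 21 bases shared by IQGAP1 and IQGAP3, and these cells express both, so we should expect both to be silenced. These related scaffolds could plausibly each contribute, and IQGAP3 could account for anything from none to most of the protection. Neither the scrambled control nor checking IQGAP1 alone separates them.

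So we can't report an IQGAP1-specific fraction. We can report a 75% reduction with an siRNA targeting both IQGAP1 and IQGAP3. To get IQGAP1's own contribution, we need two siRNAs against sequences unique to it, confirmation that IQGAP3 is unchanged, and ideally rescue with siRNA-resistant IQGAP1. Adding IQGAP3-only and double knockdowns will show whether their roles overlap.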